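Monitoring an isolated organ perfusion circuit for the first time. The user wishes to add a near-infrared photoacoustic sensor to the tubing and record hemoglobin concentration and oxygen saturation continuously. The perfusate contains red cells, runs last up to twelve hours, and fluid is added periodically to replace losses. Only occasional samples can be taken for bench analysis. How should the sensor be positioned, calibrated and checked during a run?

Mount the sensor on the venous line to follow oxygen extraction, and calibrate it in the circuit against co-oximetry.

1. Clamp it rigidly, with coupling that cannot dry out, on clear, straight tubing with upward flow, away from fluid additions.
2. Use 750, 800 and 850 nm, corrected for pulse energy. Spectral shape gives saturation, and 800 nm amplitude tracks hemoglobin while the cells stay intact.
3. Before connecting the organ, calibrate at four hemoglobin concentrations and three saturations, at operating temperature and flow.
4. Log temperature and additions, and keep replacement fluid isotonic, because cell swelling can alter the signal.
5. Sample beside the sensor at baseline, every three hours and after large additions have mixed.

Check spun samples for hemolysis, which can lower amplitude and mimic dilution, with little effect on the saturation estimate. The size of this effect in dilute perfusate is uncertain, so suspect it if amplitude falls while bench total hemoglobin holds and the supernatant reddens. If readings diverge, also check coupling and bubbles before recalibrating.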